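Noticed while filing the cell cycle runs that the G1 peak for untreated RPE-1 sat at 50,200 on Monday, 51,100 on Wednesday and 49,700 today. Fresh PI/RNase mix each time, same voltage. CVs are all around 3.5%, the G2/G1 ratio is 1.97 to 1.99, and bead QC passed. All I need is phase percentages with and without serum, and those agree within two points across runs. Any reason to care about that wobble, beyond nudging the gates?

No, that wobble is nothing to worry about. Your G1 positions span less than 3%, which is ordinary for PI on different days. Small differences in cell number, dye concentration and staining time move the peak that much even at a fixed voltage.

The numbers that matter all look good. CVs around 3.5% give adequate resolution, a G2/G1 ratio just under 2 shows that the signal is scaling properly with DNA content, and your percentages reproduce within two points. Phase fractions depend on where cells sit relative to their own G1 peak, so a slight shift of the whole histogram leaves them unchanged.

Nudge the gates using the same rule for samples with and without serum, or let the same cell cycle model find the peaks in each, and file the runs. There is nothing to repeat.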